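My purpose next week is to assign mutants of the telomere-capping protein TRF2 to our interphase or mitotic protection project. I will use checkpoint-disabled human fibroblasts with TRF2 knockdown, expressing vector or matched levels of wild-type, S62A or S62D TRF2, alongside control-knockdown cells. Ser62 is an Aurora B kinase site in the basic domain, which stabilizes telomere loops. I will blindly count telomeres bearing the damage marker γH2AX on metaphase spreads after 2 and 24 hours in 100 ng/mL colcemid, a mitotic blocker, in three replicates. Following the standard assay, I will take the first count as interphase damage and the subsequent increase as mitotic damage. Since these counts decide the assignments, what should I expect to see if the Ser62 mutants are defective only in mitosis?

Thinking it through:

A purely mitotic defect should leave telomeres protected until the cell enters mitosis. Could the knockdown obscure that? It will cause interphase damage that carries into metaphase, but vector and wild-type rescue bracket that background, and matched expression removes dosage as an explanation. Could damaged cells arrest before reaching the spreads? With checkpoints disabled, that should matter little.

What about time spent in arrest? Cells enter mitosis throughout the treatment, so the 24-hour sample mixes short and long arrests. That broadens the counts, but should preserve a large difference between lines that cycle similarly.

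Does the first count really measure only interphase, though? Every cell scored is already mitotic, and may have spent two hours with Aurora B active. Calling its damage interphase damage works when mitotic deprotection takes many hours, as it does with normal TRF2. But these mutations could change that very delay. If phosphorylation weakens the basic domain's grip on the loop junction, S62D enters mitosis with that step already mimicked. Its loops might hold throughout interphase, then open quickly once other mitotic activities arrive. Since γH2AX forms within minutes, the two-hour count could already be high. With fewer telomeres left to uncap, the later increase could even shrink, and a strictly mitotic mutant would look like an interphase one. S62A should instead resist opening, unless losing the serine itself weakens the domain.

Can the spreads distinguish early mitotic damage from inherited damage? Both give the same foci, so I need cells that have not yet entered mitosis.

I would expect a mitosis-only mutant to match wild-type rescue in interphase nuclei, while its two-hour count could be either normal or raised. I am confident that this ambiguity exists, though unsure whether either mutant acts that quickly. Add a telomeric γH2AX count in untreated interphase nuclei, including G2 cells, from every line. Assign a mutant to the mitotic project if that count is normal and its spreads differ from wild type at either time.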